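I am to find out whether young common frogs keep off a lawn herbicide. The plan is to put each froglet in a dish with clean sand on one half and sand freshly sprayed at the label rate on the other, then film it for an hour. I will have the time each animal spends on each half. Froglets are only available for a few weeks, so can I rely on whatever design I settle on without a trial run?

The hour is my weak point. Juvenile common toads split their first hour about evenly between clean and freshly sprayed sand, even with pesticides they clearly avoid over a day. An even split from my froglets would describe that hour alone.

I'll film for about 24 hours, with infrared after dark, having checked untreated dishes for side bias. For each froglet I'll calculate 100 × treated time / (treated time + clean time), then test the values against 50% by Wilcoxon signed-rank.

Which parts can I trust straight away? The full-day recording and its analysis need no pilot, because they measure the day directly. Scoring every 15 or 60 minutes barely shifts the group mean in toads, although borderline effects can lose significance. I can check that for frogs on the same footage.

I can't trust the single hour untested, since it isn't established whether frogs share the toads' pattern. It would need a 24-hour pilot with a product I expect them to avoid, showing similar avoidance in each animal's hour and day. With no time for that, I'm recording full days.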